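A counterscreen against normal cells is meant to catch tumour-reactive T cell receptors that also recognise healthy tissue. Read by production of the cytokine TNFα, it can pass receptors that a marker of granule release exposes. Normal cells probably offer enough antigen for the easier response but too little for the harder one.

My other reading concerned bacteria, where a fluorescent marker beside a gene is used to report extra copies. Selection favours copying the gene whether or not the marker comes along, so some amplified clones glow no brighter. Measuring the gene itself by qPCR reveals them.

The mechanisms differ, but each reporter asks for more than the event it stands for, and so undercounts it.

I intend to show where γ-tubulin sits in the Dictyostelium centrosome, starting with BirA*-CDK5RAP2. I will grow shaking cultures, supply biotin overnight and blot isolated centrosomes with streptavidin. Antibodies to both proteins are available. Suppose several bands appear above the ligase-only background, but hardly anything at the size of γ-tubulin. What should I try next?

I would again be trusting a reporter with two requirements. Nearness is what I want, like recognition or amplification. Receiving biotin is the extra, like making TNFα or carrying the marker along. The other bands would show that the ligase works, so I might wrongly place γ-tubulin far from the scaffold.

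In fact this γ-tubulin accepts biotin so poorly that closeness doesn't make up for it. Too few exposed lysines is a plausible but untested explanation. An antibody would show only presence, so it can't settle my question as qPCR settles copy number. I need to change which protein receives the label.

First I will confirm that γ-tubulin is present, using an antibody strip from the same blot. Then I will move BirA* onto it and check localisation. Strong CDK5RAP2 labelling, with a faint fusion and no detectable endogenous γ-tubulin labelling, would support proximity and point to a poor substrate.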